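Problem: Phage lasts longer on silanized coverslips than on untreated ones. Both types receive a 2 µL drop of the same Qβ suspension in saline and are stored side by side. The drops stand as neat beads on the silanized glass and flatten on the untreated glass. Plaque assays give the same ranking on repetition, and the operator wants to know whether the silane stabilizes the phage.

The beads are the clue. They pack the same dose into less area, and denser deposits stay detectable longer even without chemical protection. Photograph both footprints against a scale, then divide dose by wetted area. Repeat the assay with equal doses and volumes held over equal marked areas. If the liquid pulls back, use concentration = target density × footprint / drop volume, and report the differing doses and drying times. Include a tenfold lower density on both surfaces. Suspect an effect beyond spreading only if the gap persists at matched density.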